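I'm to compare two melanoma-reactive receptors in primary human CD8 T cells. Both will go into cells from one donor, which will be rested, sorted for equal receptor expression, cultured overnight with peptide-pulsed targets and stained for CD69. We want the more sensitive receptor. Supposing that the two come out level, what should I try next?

I would be judging a triggered response by where it ends up. When a response has a ceiling, the leader stops there while the straggler keeps coming, so waiting shrinks the difference. Yeast workers meet this with silenced DNA, which strongly resists an introduced polymerase at first but leaks under long exposure, possibly through brief openings.

My straggler would be the weaker receptor, and a tie might persuade me to keep it. In Jurkat cells, overnight CD69 can conceal a roughly tenfold gap in sensitivity, so the reading belongs at about 4 hours. For primary cells that is only a suspicion, and they need their own timetable.

So I'll pilot 2, 4, 6 and 20 hours, with unpulsed targets as background. If catching up is to blame, the curves should separate early and then meet. I'll pick a time when the stronger population is above background but still rising, and titrate the peptide there, with an anti-CD3 control stopped at the same moment.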